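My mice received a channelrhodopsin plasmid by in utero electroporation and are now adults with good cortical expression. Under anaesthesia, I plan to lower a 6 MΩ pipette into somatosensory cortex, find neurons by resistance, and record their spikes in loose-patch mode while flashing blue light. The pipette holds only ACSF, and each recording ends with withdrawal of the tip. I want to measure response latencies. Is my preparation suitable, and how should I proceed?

Concentrate on obtaining a stable loose contact with clearly isolated spikes, and keep ACSF in the pipette. Your latency estimates depend on timing those spikes accurately against the light.

The fill becomes a problem when a pipette is used to electroporate plasmid into single neurons deep in mouse brain. There, saline or ACSF can give good contacts without later expression, so potassium gluconate internal solution is preferred. Your neurons received their DNA before birth and already express it. This pipette only records from outside an intact membrane, which is a standard use of ACSF.

Enter the brain under positive pressure, reduce it at the target depth, and advance slowly until resistance rises and spikes appear. Release the pressure and let the signal settle. Record a baseline, deliver repeated flashes, and calculate the median time from light onset to the first spike, along with its variability and the fraction of flashes that evoke a response. Exclude recordings in which the membrane ruptures or firing suggests injury, then move on to the next cell.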